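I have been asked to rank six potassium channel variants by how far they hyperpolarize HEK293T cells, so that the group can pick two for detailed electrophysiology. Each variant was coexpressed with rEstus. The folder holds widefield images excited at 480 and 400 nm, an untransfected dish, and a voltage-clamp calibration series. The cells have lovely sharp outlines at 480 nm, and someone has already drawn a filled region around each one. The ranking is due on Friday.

I should replace those filled regions with thin rim bands, traced at 480 nm and applied unchanged to both channels. An interior that looks empty at 480 nm can contain sensor in compartments that glow at 400 nm and ignore surface voltage. Just 10% extra F400 makes a resting cell read roughly 10 mV too positive. A variant that increases internal sensor could therefore lose its place in my ranking. The untransfected dish has no sensor, so subtracting it cannot help.

I'll overlay each band on the 400 nm image, delete stretches touching spots, and divide background-subtracted mean F480 by background-subtracted mean F400 to get R. The clamped cells need identical treatment. Their Boltzmann fit supplies the constants for V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. I won't separate variants whose ratios sit near a plateau.

Support for this region choice is only qualitative, so I'll also widen some bands inward. If R drops, I'll keep them narrow. Then I can rank.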